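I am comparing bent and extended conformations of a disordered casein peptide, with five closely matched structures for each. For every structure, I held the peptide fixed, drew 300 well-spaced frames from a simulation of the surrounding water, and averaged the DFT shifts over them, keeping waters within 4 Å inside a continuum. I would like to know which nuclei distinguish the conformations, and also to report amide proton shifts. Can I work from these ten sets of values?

**Best answer:** Yes, use them as they are.

Explicit water causes trouble when each state rests on a handful of snapshots, each with one frozen water arrangement. Accidental water positions then scatter the shifts enough to hide conformational differences, and continuum solvent alone is the better choice. Each of your values already averages 300 arrangements. If those are independent, that noise is about seventeen times smaller. Deleting the waters would sacrifice the hydrogen bonding you need for realistic amide proton shifts.

For each nucleus, take the mean and standard deviation s of the five averaged values in each state, then calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Values above 3.29 correspond to less than 10% overlap between Gaussians of equal width. Score every nucleus, since atom type is a poor guide, and report your amide averages directly.

Experience with solvent models differs between labs, so confirm convergence in your own data. Average the first and last 150 frames separately and see whether the same nuclei pass.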